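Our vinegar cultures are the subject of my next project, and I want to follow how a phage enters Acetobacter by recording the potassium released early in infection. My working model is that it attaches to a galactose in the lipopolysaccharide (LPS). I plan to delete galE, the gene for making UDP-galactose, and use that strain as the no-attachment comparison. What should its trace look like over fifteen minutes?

I can't predict a flat trace from that genotype alone. Deleting galE targets the supply of galactose, whereas my control needs the binding site to be gone.

Colicin N in E. coli K-12 shows how far apart those can be. In short, low-dose potassium assays, the UDP-glucose supply mutant ΔgalU responds nearly like wild type, while the transferase mutants ΔwaaG and ΔwaaF do not respond. Residual glucose-bearing LPS is one possible explanation, and additional envelope changes in ΔwaaG are another. For a different gene, organism and agent, this is a risk I have to test. My galE mutant could be silent, or it could respond even though my model is right.

So the job has these steps:

1. I'll identify and delete the transferase that attaches the candidate galactose. It has to be one whose loss removes the proposed site, since an unrelated branch could go missing and leave attachment intact.

2. I'll prepare the parent, the galE mutant and the transferase mutant together, in the same medium and at the same density.

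3. Each will get phage or phage-free buffer, at my planned number of particles per cell, and I'll record all fifteen minutes.

4. Provided the parent responds, I'll compare each mutant with its own untreated cells. Two silent mutants would mean either can serve. Two responding mutants would mean neither can, and I'd need another candidate.

5. If the galE mutant responds while the transferase mutant is silent, I'll drop the galE control and compare their LPS with the parent's on a gel. Full-length bands in the galE lane would support leakiness, but I couldn't exclude it just because I saw none.

I won't use survival on plates in place of these traces. In the colicin case, ΔgalU and ΔwaaG are both partly sensitive by growth despite opposite efflux behaviour.

I'll build the transferase mutant first, and make it my control once its traces with and without phage agree.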